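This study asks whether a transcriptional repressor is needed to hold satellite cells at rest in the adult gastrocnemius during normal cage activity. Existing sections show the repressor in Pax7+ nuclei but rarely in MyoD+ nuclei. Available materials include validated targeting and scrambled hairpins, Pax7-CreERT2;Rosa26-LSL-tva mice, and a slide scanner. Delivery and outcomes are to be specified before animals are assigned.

Delivery will be systemic, because a priming injury would itself end quiescence. On days three, four and five after tamoxifen, mice will receive concentrated RCASBP(A) encoding mCherry and a hairpin through the tail vein. Such repetition can yield adequate labeling even though RCAS infects dividing cells more easily.

Supporting evidence is limited and laboratories disagree, so a pilot will measure the labeled share of Pax7+ cells to set the dose and section count. Mice without TVA will define background, and EdU during dosing will test for preferential labeling of cycling cells. A 72-hour subset must show unlabeled fibers before later fiber signal is attributed to fusion.

Muscles will be collected and promptly fixed 21 days after dosing ends. We will compare two outcomes per mouse across whole cross-sections: the MyoD+ fraction of mCherry+ single cells, and mCherry+ fibers divided by mCherry+ single cells. Increases over scrambled controls will indicate loss of quiescence in the labeled population only.

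Labeled control cells should exceed 95% Pax7 positivity and stay below 5% MyoD positivity. Higher MyoD will prompt a search for accidental damage.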